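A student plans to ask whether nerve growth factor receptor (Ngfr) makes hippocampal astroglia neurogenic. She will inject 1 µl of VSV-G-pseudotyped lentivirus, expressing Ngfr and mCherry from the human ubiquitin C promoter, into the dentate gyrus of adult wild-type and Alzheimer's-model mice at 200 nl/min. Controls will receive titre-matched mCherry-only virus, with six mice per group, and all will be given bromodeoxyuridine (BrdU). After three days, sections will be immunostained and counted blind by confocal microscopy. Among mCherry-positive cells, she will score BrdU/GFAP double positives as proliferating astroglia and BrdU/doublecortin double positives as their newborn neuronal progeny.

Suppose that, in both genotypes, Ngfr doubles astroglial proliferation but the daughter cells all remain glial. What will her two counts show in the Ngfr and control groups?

Consider what a dividing neuroblast beside the needle track experiences. Within hours it takes up virus, because VSV-G does not restrict entry to astroglia. Over the next day or two, the ubiquitin C promoter switches on mCherry. Meanwhile, the cell copies its DNA and incorporates BrdU. On day three it is positive for mCherry, BrdU and doublecortin, although it never descended from a transduced astroglial cell. Such progenitors are normal residents of the subgranular zone, so this is a substantial background.

A transduced astroglial cell, meanwhile, must express Ngfr, respond and divide. Three days leaves little time for its daughters to acquire doublecortin, so directly infected neuronal progenitors would probably dominate that count even if conversion occurred.

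Under your supposition, she should see roughly twice as many BrdU/GFAP cells with Ngfr, but BrdU/doublecortin cells in both groups, probably fewer in the Alzheimer's model. Their numbers should be similar with and without Ngfr unless it directly alters neuroblast division or survival, which could falsely suggest astroglial neurogenesis. The second count will therefore not be zero, and it cannot identify astroglial progeny. She needs prior astroglial lineage labelling, such as inducible Aldh1l1-CreER with a reporter, and a longer chase, remembering that this also labels radial stem cells.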